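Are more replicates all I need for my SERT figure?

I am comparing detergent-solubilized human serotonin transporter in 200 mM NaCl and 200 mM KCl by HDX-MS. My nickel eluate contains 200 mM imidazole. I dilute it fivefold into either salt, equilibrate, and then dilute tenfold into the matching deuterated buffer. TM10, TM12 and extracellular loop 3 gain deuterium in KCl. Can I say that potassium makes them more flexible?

Best answer: You cannot say so yet, and extra replicates will not settle it. Your protein sees 40 mM imidazole during equilibration and 4 mM during labeling. In SERT, imidazole can boost uptake in those regions in K+ with little effect in Na+, so having it in both tubes does not cancel it. Calculate your sodium carryover too.

Most importantly, remove it by dialysis or gel filtration into each salt, with unchanged detergent and lipids, and check ligand binding. Then label four samples: each ion alone and each with imidazole added back at your original concentrations and pH.

For each peptide and time, take ΔD = D(K+) − D(Na+), where D is uptake. The bias is ΔD with imidazole minus ΔD without. Its standard error is √Σ(s²/n) across the four conditions, for standard deviation s and n replicates. Look for consistency over consecutive times.

Claim only what persists without imidazole, as loop 3 and part of TM12 may. The evidence is too limited to predict your bias. Meanwhile, report the increases and residual imidazole without assigning a cause.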